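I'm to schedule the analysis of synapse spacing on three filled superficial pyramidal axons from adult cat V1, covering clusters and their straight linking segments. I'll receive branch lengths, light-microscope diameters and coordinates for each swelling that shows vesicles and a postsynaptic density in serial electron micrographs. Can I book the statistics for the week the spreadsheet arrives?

Treating bumps as synapses makes me pause, since a silhouette can have several origins. Biofilm software has this trouble when it scores clumps of matrix-free bacteria as true biofilm.

The error needs objects admitted on appearance alone. With raw light-microscope counts I'd have exactly that: only about half of linking swellings are synaptic, the others holding mitochondria without vesicles, so I'd use 0.55 there and 1 in clusters.

But every entry on my list will have vesicles and a postsynaptic density. Discounting those would throw away real synapses. I'll book that week, use the counts unchanged in both compartments, and calculate spacing directly.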